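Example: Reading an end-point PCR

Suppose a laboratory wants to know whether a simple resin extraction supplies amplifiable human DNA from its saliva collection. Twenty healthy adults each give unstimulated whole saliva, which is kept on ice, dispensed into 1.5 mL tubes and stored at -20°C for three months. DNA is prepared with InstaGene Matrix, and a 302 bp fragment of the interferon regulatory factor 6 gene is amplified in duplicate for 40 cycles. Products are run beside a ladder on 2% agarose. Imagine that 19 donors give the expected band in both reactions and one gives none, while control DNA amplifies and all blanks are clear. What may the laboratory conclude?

The target DNA begins mostly inside shed epithelial cells and leukocytes. Saliva contains nucleases and bacteria, but ice slows both during the wait before storage. Freezing ruptures some cells while largely halting enzyme activity. On thawing, the DNA is briefly exposed again, until the resin binds the metal ions that nucleases need and heating releases the template. It reaches the PCR partly fragmented and single-stranded, which is acceptable for amplification.

Could three months of storage destroy enough to cause false negatives? Saliva typically supplies thousands of genome copies to a reaction, as a rough estimate, whereas 40 cycles need only tens of intact 302 bp targets. Nearly all would have to be lost. That is unlikely at -20°C, and the 19 positive donors show that it did not happen generally.

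The negative sample may have contained few cells, lost its pellet during preparation, or carried inhibitors or resin into the reaction. Control DNA shows that the reagents work but cannot exclude inhibition in that particular extract. Clear blanks make reagent contamination an unlikely source of the positive bands.

The laboratory may conclude that this extraction supplied amplifiable human DNA from 19 of 20 stored samples, or 95%, and is suitable for PCR targets of about this size. The result does not measure yield or establish that long fragments survive. The single failure is most likely a sample or extraction problem, with no implication that the donor lacks the gene, and it can be resolved by dilution, a control DNA spike or re-extraction.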